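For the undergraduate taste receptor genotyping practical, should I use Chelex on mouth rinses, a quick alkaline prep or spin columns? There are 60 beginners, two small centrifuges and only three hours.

Use the alkaline prep, with cheek swabs instead of rinses. It needs no centrifuge, so you avoid the queues that both Chelex on rinses and columns would create.

1. Have students rub inside the cheek firmly for 30 seconds, having avoided food for half an hour.
2. Twirl each swab in 200 µL of 50 mM NaOH, squeeze it against the wall and discard it. Students should wear eye protection.
3. Heat at 95°C for 10 minutes in screw-cap tubes.
4. Cool, add 20 µL of 1 M Tris-HCl at pH 8, and mix.
5. Add 2 µL to 23 µL of aliquoted hot-start PCR mix.

Allow 40 minutes for preparation and setup, and 60 to 75 for PCR. If this is the usual TAS2R38 digest assay, digestion and a gel take another hour, leaving almost no slack. Use a fast polymerase, a rapid enzyme that works in PCR buffer and gels poured beforehand, or run the gels next session.

Rehearse with a few volunteers, and check that you have 60 heating and cycler positions plus room for controls. Include a known heterozygote, a blank and a cutting homozygote, because partial digestion mimics heterozygosity. Keep spare extracts for students whose samples fail.

If you must use rinses, choose 10% Chelex and stagger the groups through the centrifuges.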